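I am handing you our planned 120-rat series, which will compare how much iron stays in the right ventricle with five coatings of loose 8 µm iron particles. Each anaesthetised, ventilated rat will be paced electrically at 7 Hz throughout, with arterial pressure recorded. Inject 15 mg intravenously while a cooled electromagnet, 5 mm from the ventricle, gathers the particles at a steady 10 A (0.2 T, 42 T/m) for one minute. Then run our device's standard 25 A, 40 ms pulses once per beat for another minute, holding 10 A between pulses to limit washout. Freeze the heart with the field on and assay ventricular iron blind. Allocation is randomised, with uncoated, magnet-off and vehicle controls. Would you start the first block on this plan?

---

The result you hope for is that one coating leaves more iron in the ventricle, so I would ask what else could produce that difference. The strongest candidate is the heartbeat. Pulling a clump of iron against the wall could provoke contractions, and a coating that changed the rate would change its own washout. However, every heart is paced at 7 Hz and receives one pulse per beat, so the magnet imposes no competing rate. Extra beats remain possible, but a sustained disturbance would show in the pressure trace you already record.

Obstruction could also mimic good retention by reducing flow. At the density of iron, 15 mg occupies about 2 µL, or perhaps twice that when loosely packed. From general knowledge, a rat's right ventricle holds a hundred microlitres or more, so a blockage there is unlikely. Escaped 8 µm particles may lodge in the lungs, but serious circulatory compromise would again appear in the arterial pressure.

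Could the ranking merely reflect which particles happen to linger when the force disappears? That would matter if the current fell to zero between pulses, since released particles would leave for the lungs with little chance of returning. Your 10 A holding current maintains the gathering field, and freezing with the field on closes the same gap at collection. The pulses do raise average coil heating about two and a half times, but the magnet is cooled, the exposure lasts a minute, and every coating receives the same treatment.

That leaves iron the magnet never held. Trapped blood should contribute roughly a tenth of a milligram, and the vehicle group measures this along with tissue iron. The magnet-off group estimates passive lodging, while randomisation and blind assay guard against drift and bias. A coating could win through either better initial capture or less subsequent loss, but both count towards your stated question of how much stays.

I am fairly confident that none of these alternatives undermines the comparison. Yes, start the first block as planned.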